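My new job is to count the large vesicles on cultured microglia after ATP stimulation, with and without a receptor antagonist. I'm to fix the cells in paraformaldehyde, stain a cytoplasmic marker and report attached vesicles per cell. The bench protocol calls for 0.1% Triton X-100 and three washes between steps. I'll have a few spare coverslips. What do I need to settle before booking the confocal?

I need to know whether the vesicles survive staining. On one stimulated macrophage line, fixed vesicles detach in only 0.01% SDS plus 0.004% Triton. That may or may not extend to microglia or plain Triton, but my final images alone wouldn't tell me what had gone missing.

I'll count vesicles on marked, fixed cells by transmitted light, stain, and recount those same cells. One spare gets PBS, one gets our usual Triton, and one gets 0.0015% SDS plus 0.0006% Triton in PBS for 8 minutes at room temperature. All get identical gentle washes and detergent-free antibody solutions, with no shaking or squirting onto the cells.

If our Triton keeps the vesicles, I'll stay with it. If the weak mixture keeps more and the marker shows inside them, I'll change over. If the PBS coverslip loses just as many, I need to soften my handling. Should the spares fall through, I'll default to the weak mixture.

Then I'll process antagonist and control coverslips together and report both counts as lower bounds.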